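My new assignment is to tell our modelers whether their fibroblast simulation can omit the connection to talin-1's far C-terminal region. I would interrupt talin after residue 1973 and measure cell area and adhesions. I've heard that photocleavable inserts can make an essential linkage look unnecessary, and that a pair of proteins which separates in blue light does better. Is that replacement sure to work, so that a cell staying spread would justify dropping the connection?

No, I can't promise that. AsLOV2-Zdk2 does work in talin. With the split after residue 447, weak blue pulses collapse many cells within tens of seconds, where PhoCl fails despite minutes of intense violet light. But the pair can rebind, and position and load matter. After residue 1973, illumination mainly disturbs large peripheral adhesions. Area alone could therefore send the modelers the wrong answer even with a working switch.

I'll build the 1973 split, with the 447 split as a positive control. Each needs two chains, N-terminal fragment–mCherry–AsLOV2(V416L) and Zdk2–YPet–C-terminal fragment. I want V416L because it supports adhesion and collapses more cells than wild type. Slower rebinding between pulses is probably why, though its earlier failure under load may help.

Next I'll put the chains into null cells, making sure that they restore function together in the dark and that each is ineffective by itself. My imaging lines will be 514 and 561 nm. The 488 nm line stays off because it favors unbinding.

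For stimulation, I'll scan a region with repeated 458 nm pulses, starting with four iterations at roughly 3.2 mW/cm². A light-insensitive version carrying C450A, L514K, G528A, L531E and N538E gets the same treatment, and any response there means I must use less light.

I'll compare both colors, cell area and especially the large edge adhesions with their baselines and with unlit regions. Colors moving apart will indicate release, but continued overlap won't prove that the pair held. If I get overlap and a feeble response, closer pulses are worth trying first, as long as the control stays quiet.

Finally, I'll stretch apparently unaffected cells during illumination, since a connection may matter only under load. I'll tell the modelers to keep the connection unless both area and peripheral adhesions withstand that stress after confirmed release.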